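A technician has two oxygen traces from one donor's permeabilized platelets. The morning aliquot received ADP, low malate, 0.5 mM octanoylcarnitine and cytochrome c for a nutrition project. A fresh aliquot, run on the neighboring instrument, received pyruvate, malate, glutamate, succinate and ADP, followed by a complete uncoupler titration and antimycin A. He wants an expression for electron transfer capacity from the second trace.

An uncoupled plateau, J, arises from respiratory chain activity plus residual oxygen consumption, R, which persists after antimycin. If an additive suppresses a fraction f of capacity E, then J = (1 − f)E + R.

Octanoylcarnitine at 0.5 mM can make f positive when added to uncoupled, permeabilized platelets oxidizing NADH-linked fuels. Here it went only into the morning aliquot, so it contributes no suppression to the second trace. Setting f to zero gives E = J − R. The technician can use this standard calculation as it stands.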